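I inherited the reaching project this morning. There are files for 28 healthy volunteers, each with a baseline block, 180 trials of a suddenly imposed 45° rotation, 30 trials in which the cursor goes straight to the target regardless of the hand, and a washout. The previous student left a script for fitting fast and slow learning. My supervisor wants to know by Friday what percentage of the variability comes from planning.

A single percentage presumes that the noise stays put, and I doubt it does. The fast state swells just after the rotation starts, and its noise seems to swell with it. If I freeze the variances, I risk getting too much execution noise and far too little planning noise, and the learning curves won't warn me.

So I'll keep s² for the slow state and use s² + κ²x_f² for the fast one. Inside the Kalman filter, I can approximate x_f² by m_f² + P_ff, its predicted mean squared plus its variance.

Could people simply move more sloppily after a big miss? The case for scaling isn't strong enough to dismiss that. I'll fit two models with κ = 0, one with execution variance σ² and one with σ² + λ²(previous error)².

AIC may barely separate them, so I need residuals from each person's noise-free trajectory. I'll average their lag-one autocovariance across people in sliding 21-trial windows and overlay matching simulations. Wandering plans should raise it early on, and corrected slips should lower it.

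If scaling holds up, Friday's answer will be the parameters, the trial-averaged fast planning variance, and a plot of planning's share over time.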